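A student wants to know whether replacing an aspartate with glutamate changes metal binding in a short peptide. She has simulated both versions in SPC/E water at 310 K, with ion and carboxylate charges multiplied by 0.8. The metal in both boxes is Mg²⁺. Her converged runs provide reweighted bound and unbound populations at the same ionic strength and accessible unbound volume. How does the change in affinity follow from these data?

Populations follow Boltzmann weights, so each bound-to-unbound ratio r gives ΔG° = −RT ln r + C, where C contains the volume and activity corrections. Both peptides share C, so subtraction gives ΔΔG° = −RT ln(rGlu/rAsp).

Unequal model errors would survive this subtraction. That matters when Mg²⁺ is compared with Ca²⁺, which a factor of 0.8 can underbind by about 3 kJ/mol, making separate acetate calibrations necessary. Here both runs contain Mg²⁺, which 0.8 describes acceptably. She can keep her charges and report the difference with its uncertainty. A negative value favors glutamate.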